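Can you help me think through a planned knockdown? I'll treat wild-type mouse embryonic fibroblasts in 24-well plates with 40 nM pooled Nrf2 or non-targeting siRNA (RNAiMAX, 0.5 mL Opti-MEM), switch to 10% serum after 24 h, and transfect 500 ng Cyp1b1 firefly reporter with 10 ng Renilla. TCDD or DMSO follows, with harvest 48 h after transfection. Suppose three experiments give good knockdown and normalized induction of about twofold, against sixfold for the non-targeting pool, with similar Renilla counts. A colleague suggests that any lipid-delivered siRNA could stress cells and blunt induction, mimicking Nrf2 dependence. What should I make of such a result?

Lipid delivery can stress fibroblasts, but your non-targeting cells receive the same reagent, siRNA concentration and time without serum, and they still induce sixfold. Any sequence-independent suppression is already included in that figure. To explain the drop to twofold, the stress would have to be much greater with the Nrf2 pool, which a general effect of delivery would not produce. Similar Renilla counts also argue against unequal toxicity or reporter uptake.

Your colleague's mechanism therefore doesn't account for the difference. With good knockdown in three experiments, the result supports Nrf2 being needed for full TCDD induction of the Cyp1b1 reporter, with fold induction falling to about a third of control.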